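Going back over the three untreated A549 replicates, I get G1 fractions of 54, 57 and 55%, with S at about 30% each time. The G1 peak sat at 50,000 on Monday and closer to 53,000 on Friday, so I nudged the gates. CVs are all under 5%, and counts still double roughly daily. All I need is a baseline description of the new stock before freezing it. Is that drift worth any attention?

No, that drift is nothing to worry about. A 6% shift in G1 position between days is ordinary variation in staining, cell number or the instrument, and moving the gates to follow the peak was right. Your consistent fractions, tight CVs and daily doubling all fit healthy A549 cells.

For the record, you could write: "Untreated A549, G1 55.3 ± 1.5% (mean ± SD, n = 3), S approximately 30%, G1 CV below 5%, doubling time approximately 24 hours. Gates aligned to the G1 peak for each run." Add the passage number, medium and confluence at harvest, and save a representative histogram for later comparison.

Go ahead and freeze them while they are in log phase, taking a sample for mycoplasma testing if you haven't already.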